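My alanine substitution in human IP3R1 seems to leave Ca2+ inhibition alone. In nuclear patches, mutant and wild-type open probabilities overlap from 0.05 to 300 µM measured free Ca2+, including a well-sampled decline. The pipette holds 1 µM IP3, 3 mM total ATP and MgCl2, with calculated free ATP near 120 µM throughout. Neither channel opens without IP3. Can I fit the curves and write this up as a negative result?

Yes, you can. Overlapping curves can mislead when free ATP saturates the receptor, as with 5 mM ATP and no Mg2+, because that can hide an inhibition defect. Your Mg2+ binds most of the ATP, leaving about 120 µM free, close to the EC50 of roughly 150 µM. You have also covered the falling limb.

Go ahead and fit activation and inhibition separately, then compare the half-inhibitory Ca2+ concentrations with confidence intervals. If they agree, report no detectable change under these conditions, stating both total and free ATP.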